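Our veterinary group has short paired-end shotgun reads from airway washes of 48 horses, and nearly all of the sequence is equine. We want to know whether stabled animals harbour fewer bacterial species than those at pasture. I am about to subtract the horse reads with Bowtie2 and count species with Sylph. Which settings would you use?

Use two settings, and test the housing effect under each. Filter once with default end-to-end alignment and once with `--very-sensitive-local` on unpaired mates, keeping only intact surviving pairs. Profile both alike, then report each horse's loss as 1 − (sensitive richness / default richness).

A single run would conceal how much the count depends on stringency. In human nasal material, the stricter setting can erase about two-thirds of detected species while overall composition hardly shifts. That evidence is narrow, so your own comparison must establish the size in horses. Neither count is automatically correct.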